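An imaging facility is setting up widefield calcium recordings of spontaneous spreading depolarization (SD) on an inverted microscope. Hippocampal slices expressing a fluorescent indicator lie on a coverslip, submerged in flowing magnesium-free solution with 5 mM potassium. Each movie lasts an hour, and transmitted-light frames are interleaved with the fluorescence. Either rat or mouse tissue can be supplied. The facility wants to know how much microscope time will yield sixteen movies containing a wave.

Use mouse slices, and raise them on a support that lets solution pass underneath as well as above. The booking follows from how a useful movie arises.

First, the slice must generate SD, with probability p. Second, the wave must enter the field of view, with probability d. Thus N movies yield N × p × d successes on average, and obtaining k successes takes about N = k/(p × d).

Framing CA3, the usual origin, brings d close to 1. But p belongs to the species and chamber, so no camera can improve it. For k = 16:

- Mouse tissue bathed on both sides has p near 0.8, requiring about 20 hours.
- Mouse tissue lying on glass has p near 0.2, requiring about 80 hours.
- Submerged rat tissue has p near zero, even when young and bathed on both sides, so no practical booking is dependable.

Counting every calcium surge would hide this, since most rat slices produce seizure-like events. Require a transmission front moving at roughly 3–4 mm/min. These values of p are provisional, so update them after the first sessions.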